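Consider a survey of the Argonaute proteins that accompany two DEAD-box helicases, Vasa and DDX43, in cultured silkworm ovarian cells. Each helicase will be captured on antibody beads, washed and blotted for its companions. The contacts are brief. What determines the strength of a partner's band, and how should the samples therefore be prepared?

Above background, partner signal scales as recovered bait × fraction carrying partner × fraction surviving washes.

RNA grip guarantees neither fraction. Thus E→Q can trap Vasa–Siwi yet reduce DDX43–Ago3 recovery, although mutant DDX43 clamps RNA with ATP.

Buffer also changes the product. EDTA raises recovery of both wild-type complexes, possibly by stalling hydrolysis. Nucleotide raises it for some helicase partners and lowers it for others.

Therefore, start with wild type in 1 mM EDTA without magnesium or ATP, also test magnesium plus ATP or AMP-PNP, and compare background-subtracted partner signal per recovered bait.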